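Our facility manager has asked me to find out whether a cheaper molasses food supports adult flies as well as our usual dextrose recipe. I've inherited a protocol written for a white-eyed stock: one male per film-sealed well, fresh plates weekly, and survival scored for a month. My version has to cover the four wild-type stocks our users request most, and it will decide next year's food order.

Can I trust a schedule written for a different stock? Probably not. Sealed wells accumulate condensed water, which seems to cause accidental deaths, and a week that one strain tolerates can be too long for another. I might reject a perfectly nourishing recipe because of wet housing.

My first thought was 48-well plates with extra food, but that treats drying. It wouldn't rescue sensitive flies, and the older ones could do worse.

The real change is to replace plates every two or three days, on both recipes and for all stocks. That means about eleven moves, so I'll size the job accordingly. I'll stay with 96 wells and roughly 170 µL each, let the food cool and lose its surface moisture, then seal and cross-cut the film for aspirating. I'll keep the incubator fan running to even out temperature.

The water explanation isn't proven, so I'll record droplets and stuck corpses by recipe. Weekly changes come back only if a month-long pilot, with replicate plates on both schedules and vials beside them, clears every stock.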